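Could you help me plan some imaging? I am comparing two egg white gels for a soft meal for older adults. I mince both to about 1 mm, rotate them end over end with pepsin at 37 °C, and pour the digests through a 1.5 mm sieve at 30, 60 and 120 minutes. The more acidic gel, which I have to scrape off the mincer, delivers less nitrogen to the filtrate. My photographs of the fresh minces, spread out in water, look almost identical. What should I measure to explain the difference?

Photograph the digests before anything disturbs them. A gel that clings to the mincer may form clumps that survive gentle rotation, and the sieve holds back each clump whole. Fresh mince spread in water shows only the fragments, so it can make both gels look able to pass.

1. Photograph each fresh mince undiluted and dispersed as a baseline.
2. Prepare separate imaging and sieving tubes for every time point, with replicates.
3. Ease the imaging tube's contents into a wide dish and photograph them at once in their own fluid. Do not dilute, stain, rinse or brush them. This step matters most. Tilt the dish to see which pieces travel together.
4. Turn watershed splitting off so that each clump counts once. Calculate d = 2√(area/π), and report the share of total area in objects above 1.5 mm.
5. Now dilute, disperse and photograph the same material. Divide the intact area-weighted median diameter by the dispersed one. A ratio above one, beyond replicate scatter, suggests clumping. Include a nonsticky gel to gauge chance overlap.
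6. Sieve the partner tube and photograph the residue before rinsing. Keep rinses small and identical, and test separately whether extra rinsing raises passage.
7. Calculate passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen. Weigh aliquots promptly, since evaporation inflates the result.
8. Follow free amino groups and pH. The less acidic gel may raise the digest's pH and slow pepsin, yet still pass more readily.

If the residue disperses into pieces below 1.5 mm, clumping is the likely cause, and a late rise in passage may just be clumps separating. Report your mixing method, because stronger agitation may remove the difference. The evidence for this explanation is limited and the paired photographs are unvalidated, so try a few tubes first.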